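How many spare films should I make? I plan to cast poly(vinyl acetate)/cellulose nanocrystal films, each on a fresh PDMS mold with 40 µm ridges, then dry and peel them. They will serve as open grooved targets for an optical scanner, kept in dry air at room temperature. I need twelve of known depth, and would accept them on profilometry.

Best answer: Most people would ask about mold wear, but you use each mold only once.

What caught my eye is that you accept a part on its freshly made shape. That overrates it whenever a later, harsher step can fail. Similarly, bacterial spores can keep a plasmid's resistance marker yet never show its fluorescent label, which must still be made and attached.

In this composite, the harsh step is sealing. Cast channels keep only about 25–50% of their depth after soaking and thermal bonding, which is why device makers press the dried film on its mold at 90 °C for an hour.

Your grooves stay open, dry and cool, so the profilometer sees them exactly as the scanner will. Casting and peeling also gives the best depth. Make twelve plus your usual handling spares, profile each, and use those depths as they stand.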